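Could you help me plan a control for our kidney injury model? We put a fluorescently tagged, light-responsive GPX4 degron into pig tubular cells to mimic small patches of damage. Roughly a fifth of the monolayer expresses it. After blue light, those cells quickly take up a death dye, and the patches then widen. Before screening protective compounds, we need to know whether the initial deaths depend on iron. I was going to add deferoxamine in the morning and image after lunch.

Deferoxamine is the customary choice, but it passes through membranes poorly and reaches lysosomes only slowly. With such an abrupt trigger, it may keep your patches from widening while the initiating cells die anyway, probably using internal iron. A morning of pretreatment is unlikely to change that. Build the test around membrane-permeable 2,2′-bipyridyl.

1. Make a 100 mM bipyridyl stock in DMSO (15.6 mg/mL). Dilute it 1:1000 into medium for 100 µM, and give control wells 0.1% DMSO.
2. Find out how long your monolayers tolerate it in darkness. If they suffer, reduce the dose or shorten the recording.
3. Add it ahead of the light and maintain it throughout. Start with a lead of 30–60 minutes, although the best timing is unknown.
4. Give separate wells 100 µM deferoxamine to ask whether patch growth needs extracellular iron.
5. Give another set 3–5 µM ferrostatin-1 to corroborate ferroptosis, because bipyridyl binds other metals too. This must also precede illumination, or it may save only the surrounding cells.
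6. Record which cells express the construct before triggering them, since the tag will be degraded with GPX4.
7. Plot percent death over time separately for expressing cells and their neighbors, then compare areas under the curves. Pooling them could disguise blocked spread as partial rescue.
8. Verify that GPX4 still disappears during chelation, and illuminate a construct without the degron to measure phototoxicity.

If bipyridyl protects the expressing cells, you have support for iron dependence of the initial deaths, even if deferoxamine does nothing for them.

The evidence behind this advice is narrow, results elsewhere are mixed, and the iron's location is inferred from how the chelators enter cells. Use your parallel wells to check whether pig tubular cells behave this way before starting the screen.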